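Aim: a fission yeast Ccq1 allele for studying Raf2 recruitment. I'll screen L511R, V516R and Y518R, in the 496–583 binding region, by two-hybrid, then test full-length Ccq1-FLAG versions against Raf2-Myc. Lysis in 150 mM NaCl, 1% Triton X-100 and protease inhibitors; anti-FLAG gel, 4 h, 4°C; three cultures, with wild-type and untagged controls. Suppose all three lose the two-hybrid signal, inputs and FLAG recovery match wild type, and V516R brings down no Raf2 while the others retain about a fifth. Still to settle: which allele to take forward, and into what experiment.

I first want to know whether the handling could have created V516R's blank lane. Salt at 150 mM is mild, but Triton can weaken a hydrophobic contact, and four hours in dilute lysate followed by washes lets weak complexes dissociate. So undetectable binding may not mean zero binding in the nucleus. Still, wild type survives this treatment and the other two mutants retain a fifth, so it is unlikely to have reversed the ranking. The tags are the same throughout, the untagged control covers sticking to the gel, and matched inputs and FLAG recovery argue against proteolysis or poor capture. With no nuclease, chromatin could bridge some residual Raf2, but that would hardly make V516R the worse choice.

Then there is the arginine itself. A charge placed in a hydrophobic stretch could disturb the local fold or another partner's site, and normal abundance doesn't exclude that. This matters because Ccq1 also works with Tpz1, telomerase and the Clr3-containing SHREC complex, and losing those functions could alter silencing or erode the sequences I want to measure. Nothing here suggests V516R is worse in that respect, so I would check it while characterising the strain.

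I would take V516R forward, since it is defective in both assays and has the strongest full-length phenotype. I would put it at the endogenous ccq1 locus, confirm Tpz1 and Clr3 binding, and check telomere length and subtelomere integrity by Southern blot. The main experiment is then Raf2 ChIP-qPCR at telomere-adjacent sequence against wild type, with Ccq1 ChIP to confirm that the mutant still gets there and centromeric repeats as a control. I expect telomeric Raf2 to fall while Ccq1 stays. H3K9me2 normalised to H3 and a silencing reporter would show the consequences, with L511R or Y518R as a partial-loss comparison.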